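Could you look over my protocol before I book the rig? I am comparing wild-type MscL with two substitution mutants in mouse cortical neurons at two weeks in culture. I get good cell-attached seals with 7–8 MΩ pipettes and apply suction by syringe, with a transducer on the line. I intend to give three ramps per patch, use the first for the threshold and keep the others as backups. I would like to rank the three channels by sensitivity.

Keep cycling each patch until it gives several full responses, and rank the channels on those. You will recognize a full response by its large, relatively quiet current and crisp closure on release. Early ramps often give only partial responses, which look like flurries of small events.

Partial thresholds can be almost identical even when one channel's full threshold is little more than half another's. The likely reason is that the cytoskeleton initially restrains the membrane. Your first-ramp design could therefore produce a false three-way tie.

1. Keep your pipettes matched across groups. Use a few pilot cells to choose a ramp rate, recovery interval and maximum number of cycles, starting at around ten. Then hold these fixed.
2. Pull to roughly 150 mmHg, carrying on past any flickering. Release, allow the current to settle and go again.
3. Have a colleague sort the sweeps into partial and full without seeing the genotype or pressure trace. Exclude any whose current stays off baseline.
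4. Read the transducer where evoked current first appears or the slope clearly changes.
5. Calculate a mean for each class in each patch, and compare the full means with cells as your sample size. Combining classes would blur the ranking.
6. Alongside the ranking, give the partial thresholds, how many cycles conversion took and what fraction of patches never got there. Do not fill a missing full value with a partial one.
7. Run the whole series on reporter-only neurons, which should lack these currents. Check that full thresholds level off across cycles and that excised patches give similar values.

Take that last step seriously, because this advice rests on limited evidence and the cytoskeletal explanation is an inference. If either mutant inactivates, repeated suction may not suit it. Keep the early sweeps too, as they may better describe an undisturbed neuron.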